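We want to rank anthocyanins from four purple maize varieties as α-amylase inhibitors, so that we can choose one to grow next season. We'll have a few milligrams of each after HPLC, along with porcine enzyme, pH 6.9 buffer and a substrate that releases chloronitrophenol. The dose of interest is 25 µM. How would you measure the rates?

Best answer: The obvious method is to watch the product's colour develop, but your plant material would be sitting in the solution being read. Whenever sample and product are measured together, one may change the other's response. The usual no-enzyme blank has no product in it, so it can look perfect regardless.

If a maize preparation boosted the chloronitrophenol signal, it would seem weaker than it is, and you might plant the wrong variety. I don't know that maize does this. Black carrot can, even after HPLC, to the point that inhibition vanishes at 405 nm. The cause isn't established and labs' results differ, so check yours.

Screen by absorbance at 25 µM if you like, after an hour's equilibration at assay pH, but don't rank a null until you have a non-optical rate. In a titration calorimeter at 37 °C, inject enzyme once, to 5 nM, into 1 mM substrate. Compare no inhibitor with each preparation and a commercial reference at 100 µM, looking for lower starting power and a longer run with similar total heat. Repeat at 25 µM, and choose by calorimetry if it finds inhibition that the plate misses.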